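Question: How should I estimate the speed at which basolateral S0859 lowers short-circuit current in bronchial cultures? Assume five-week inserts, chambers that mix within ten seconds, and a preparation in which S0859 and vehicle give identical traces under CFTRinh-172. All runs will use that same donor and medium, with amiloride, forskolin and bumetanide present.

Best answer: Timing a drug's effect from a summed signal can mislead if the drug moves two components at once. The Notch inhibitor DAPT, for instance, can also reduce calcium entry, so Notch gets blamed for both losses.

That problem requires a second response in your recording. S0859 can produce one in human bronchial cultures: a brief rise, probably through calcium-activated chloride channels, which delays the apparent decline and must be excluded, suppressed or subtracted. But that rise survives CFTR block, and under CFTR block your preparation responds just as it does to vehicle. You have nothing to correct.

Add S0859 on a stable plateau, allow the ten seconds for mixing, and fit I(t) = I∞ + A·exp(−t/τ), with I∞ the final plateau and A the amplitude. Report τ as apparent, since it includes drug access.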